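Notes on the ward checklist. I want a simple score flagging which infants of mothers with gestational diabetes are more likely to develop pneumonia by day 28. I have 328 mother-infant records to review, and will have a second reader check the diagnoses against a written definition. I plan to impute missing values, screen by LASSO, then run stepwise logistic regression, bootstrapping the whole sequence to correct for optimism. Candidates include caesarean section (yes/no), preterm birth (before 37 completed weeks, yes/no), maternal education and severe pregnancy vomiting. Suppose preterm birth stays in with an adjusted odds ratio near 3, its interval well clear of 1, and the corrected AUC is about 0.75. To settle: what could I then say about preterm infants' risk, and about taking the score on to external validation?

Logistic regression with a yes/no term compares the odds in two groups, holding the other retained predictors fixed. Splitting gestational age at 37 weeks loses detail, but could it manufacture the association? That would be a concern had I searched for the best cutoff. This one is the standard definition, fixed beforehand, and grouping generally weakens a real trend.

I could therefore say that, among these infants of mothers with gestational diabetes, those born preterm have about three times the adjusted odds of pneumonia by day 28. That is an average across the preterm infants, and it approximates a threefold risk only if pneumonia is uncommon. Stepwise selection may make the estimate somewhat generous, but the direction fits their immature lungs and immunity.

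An AUC of 0.75, corrected by bootstrapping the whole sequence, is moderate discrimination and justifies external validation. I will fix the predictors and points, keep preterm birth as yes/no, and test discrimination and calibration in another hospital's records before ward use.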